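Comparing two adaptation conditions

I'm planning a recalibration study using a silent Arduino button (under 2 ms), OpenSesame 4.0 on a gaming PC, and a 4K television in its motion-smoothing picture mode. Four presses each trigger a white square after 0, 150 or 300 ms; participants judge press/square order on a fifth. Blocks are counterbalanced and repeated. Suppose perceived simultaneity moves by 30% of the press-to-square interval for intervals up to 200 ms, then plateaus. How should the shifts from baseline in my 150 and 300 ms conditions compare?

Taking your nominal delays at face value gives shifts of 45 and 60 ms. That calculation relies on the square appearing almost as soon as the software sends it, which is nearly true of the CRTs and fast monitors on which such methods were established. Your button is quick, and the PC should add only a frame or two. The television is different: motion smoothing buffers frames to interpolate between them, typically adding roughly 80 to 150 ms. OpenSesame's timestamps won't show this.

You might expect a constant lag to cancel when you subtract baseline. It does cancel as an offset in the order judgements, but participants adapt to the real interval, and your response curve has a ceiling. With a total lag of 100 ms, they experience 100, 250 and 400 ms. Recalibration is then 30, 60 and 60 ms, so both shifts from baseline are 30 ms. Just 50 ms of lag is enough to put your 150 ms condition on the plateau, and this picture mode very probably exceeds that. At 200 ms of lag, even baseline would be saturated and both shifts would vanish.

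So expect the two shifts to be about equal, at roughly 15 to 35 ms each. For total lags between 50 and 200 ms, each is 0.3 times the difference between 200 ms and the lag. That equality could easily mislead you into thinking recalibration saturates by 150 ms. Before collecting data, switch to game mode with smoothing off, or use a gaming monitor, and measure press-to-light latency with a photodiode at the square's position. Set your delays from those measurements. With 20 ms remaining, for example, your present settings would give shifts of 45 and 54 ms, and adding a condition near 75 ms would sample the rising part better.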